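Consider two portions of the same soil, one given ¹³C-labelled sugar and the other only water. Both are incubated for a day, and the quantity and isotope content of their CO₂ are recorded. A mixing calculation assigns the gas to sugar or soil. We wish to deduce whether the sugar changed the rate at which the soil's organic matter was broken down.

Measure gross ammonium production too, because microbes switching fuel can respire less native carbon while liberating much more nitrogen. Lightly label parallel portions with ¹⁵NH₄⁺, measuring ammonium-N (M) and its atom% excess (E) initially and at time t, within a day.

Assume constant production p, constant consumption c and no label recycling. Then dM/dt = p − c. Only production dilutes the label, so dE/dt = −pE/M. Integration gives:

p = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Compare both fluxes with controls. Higher p with lower native CO₂ shows decoupling, from which slower decomposition does not follow.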